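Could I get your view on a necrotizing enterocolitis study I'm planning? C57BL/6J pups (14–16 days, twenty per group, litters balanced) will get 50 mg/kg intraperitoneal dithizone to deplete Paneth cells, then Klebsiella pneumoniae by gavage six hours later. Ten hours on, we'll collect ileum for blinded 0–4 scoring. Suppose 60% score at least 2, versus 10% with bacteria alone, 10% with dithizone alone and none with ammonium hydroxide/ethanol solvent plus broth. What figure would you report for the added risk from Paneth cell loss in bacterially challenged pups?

The comparison you need is dithizone plus Klebsiella against Klebsiella alone, since both groups meet the bacteria. If that gave a wrong answer despite clean controls, the likeliest hidden step would be equating dithizone with Paneth cell loss. A second drug effect that only matters once bacteria arrive would leave the dithizone-only group looking healthy.

The obvious candidate is systemic zinc chelation loosening tight junctions. Your dose is roughly 0.2 mmol/kg, well above the circulating zinc pool, so a transient dip is plausible. To explain much of your result, though, it would have to drain enterocyte zinc enough to turn a mostly tolerated challenge into tissue destruction within sixteen hours of one injection. Most cellular zinc is tightly protein bound, plasma zinc is replenished from tissues, and barrier failure from deficiency generally needs sustained depletion. Paneth granules, by contrast, hold concentrated, readily chelated zinc, which is why dithizone damages these cells quickly and preferentially. Your pups are also old enough to have them. I would expect systemic chelation to be a minor contributor, although these groups cannot formally exclude it.

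The ammonium hydroxide and ethanol could also irritate the gut and sensitize it to bacteria. However, the solvent group shows no qualifying injury, and a single small injection is unlikely to account for so large a gap. Giving the bacteria-only pups the same solvent removes it from the comparison.

I would report an added risk of 50 percentage points, from 12 of 20 versus 2 of 20, with a 95% interval of roughly 20 to 70 points before any litter adjustment. That is a sixfold risk. Don't also subtract the dithizone-only 10%, because the resulting 40 points measures the interaction, which is a different question. Describe it as the effect of dithizone-induced Paneth cell depletion in challenged pups.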